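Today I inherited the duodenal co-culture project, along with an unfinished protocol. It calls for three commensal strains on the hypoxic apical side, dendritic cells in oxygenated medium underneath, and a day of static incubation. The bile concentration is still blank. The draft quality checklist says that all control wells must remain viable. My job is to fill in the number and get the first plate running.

That checklist has to change first. Here, bile-only and bacteria-only controls may both die while the combination stays healthy, so the rule could make me abandon a usable model. I will test 0, 2, 4 and 8 mM, sterile and inoculated, in the final setup. Only combined wells must match the untreated hypoxic reference on live/dead staining and dye leakage. Among doses that do, I will take the nearest to the fasting 4 mM. The effect is not widely established, so I will recheck it with new donors or strains.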